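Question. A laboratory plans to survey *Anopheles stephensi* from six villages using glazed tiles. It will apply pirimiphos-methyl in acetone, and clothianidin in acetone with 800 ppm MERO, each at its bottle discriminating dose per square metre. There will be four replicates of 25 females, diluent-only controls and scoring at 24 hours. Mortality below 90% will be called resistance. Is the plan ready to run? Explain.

Model answer. Two thresholds are being carried into a new assay, and one relies on an adjuvant. A threshold of that sort reflects how a whole formulation performs under particular conditions, so reproducing the dose alone may not reproduce the kill.

Pirimiphos-methyl in plain acetone transfers approximately by area. Insecticides needing MERO appear about 10 to 200 times less potent on tiles, an observation with no established mechanism. All six villages could thus be labelled clothianidin-resistant even if fully susceptible. The diluent controls would give no warning, since they are meant to survive.

The clothianidin arm is therefore not ready. Its potency depends on MERO concentration much more steeply on tiles, so the laboratory should first establish that level, starting at 2000 ppm with a tolerance control. It should next test a susceptible colony at fivefold intervals from 500 to about 0.006 mg/m², refine the transition, and verify a plateau near 100% across coating batches. The provisional dose is twice the LC99.9, with MERO, volume and timings then held constant. Both arms need susceptible controls alongside the village samples, and standard bottles to support any formal claim of resistance.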